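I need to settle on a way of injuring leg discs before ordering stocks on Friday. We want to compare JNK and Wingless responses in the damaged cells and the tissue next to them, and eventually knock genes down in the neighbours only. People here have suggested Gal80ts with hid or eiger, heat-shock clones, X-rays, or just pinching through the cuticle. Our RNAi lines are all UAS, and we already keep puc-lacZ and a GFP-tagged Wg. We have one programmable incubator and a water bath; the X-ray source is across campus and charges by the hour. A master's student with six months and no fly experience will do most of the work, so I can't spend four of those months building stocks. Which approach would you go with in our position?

I'd use genetic ablation with hid, but drive it independently of Gal4. Your RNAi lines need Gal4 in the neighbours, so killing with Gal4 and Gal80ts would commit you to a system that can't do the eventual experiment. I'd avoid eiger because it activates JNK directly, confounding one of your readouts.

Before Friday, look for a LexA driver with a defined leg disc domain and a LexAop-hid or LexAop-rpr line. The driver must be Gal80-sensitive, such as an LHG version, since LexA::p65 ignores Gal80. Ask Florenci Serras's lab about assembled stocks combining LHG ablation with Gal4 knockdown, and verify leg expression yourself. Include a stable red marker for the driver domain, so cells surviving their own Hid aren't scored as neighbours.

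Rear at 18 °C, shift to 30 °C around day seven or eight, and start with a 6 hour pulse and 6 hours back at 18 °C, staining for cleaved Dcp-1. puc-lacZ lags caspase activation by hours and fades late in apoptosis, so immediate dissection can miss it, while an overnight pulse plus recovery can make it seem that only survivors respond. Leg disc timing may differ, so also pilot 0, 12 and 24 hours of recovery against shifted controls lacking hid. Use the water bath for shifts so the incubator stays at 18 °C. Gal80ts will release the RNAi at the same time, so check that knockdown is fast enough for such a short pulse.

If that needs more than two or three generations of crossing, make it your own parallel project and choose the student's method from these:

- Gal4, Gal80ts and UAS-hid is my fallback for describing the responses. The rn-Gal4 ablation stocks used for wings also express in a tarsal ring.
- Pinching leaves Gal4 free and needs no building, but leg discs are hard for a beginner to hit, and knockdown won't spare the wounded cells.
- Heat-shock clones provide many boundaries, but they are randomly placed and quickly disappear.
- X-rays damage the whole disc, leaving no uninjured neighbours, so I'd skip them.

Order the fallback stocks on Friday too, and have the student practise dissections while they expand. Keep puc-lacZ heterozygous and present in every group, because it is a puc mutation that itself raises JNK activity.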